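A detector that works on one version of its target may barely register another.

The heavily modified DNA of phage T4 reads low in a fluorescent dye assay, probably because its sugar-bearing bases interfere with the dye. Too much then goes into sequencing pools. Measuring absorbance as well exposes the discrepancy.

Likewise, sera from sheep infected with a relative of classical swine fever virus can neutralise one genotype strongly and another weakly, possibly because surface features differ. A diagnostic panel with only the second genotype tends to misidentify the infection.

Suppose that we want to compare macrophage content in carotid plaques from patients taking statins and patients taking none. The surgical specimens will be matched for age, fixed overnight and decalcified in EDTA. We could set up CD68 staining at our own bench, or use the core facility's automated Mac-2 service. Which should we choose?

Coverage decides this, since cells that a stain overlooks vanish from the count. Macrophages lacking Mac-2 (galectin-3) resemble the under-read DNA and the overlooked antibodies. They occur in human coronary plaques, and in mice their share grows as lesions advance and shrinks with statins. Suspect, then, that Mac-2 would undercount untreated carotid plaques most and obscure a difference.

Because Mac-2 labels a variable subset, choose CD68.

1. Stain three to five sections per specimen for CD68, Mac-2 and nuclei.
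2. Count CD68-positive cells across the entire plaque for the total.
3. Divide double-positive cells by that total.
4. Report this fraction separately, comparing groups to test the suspected bias.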